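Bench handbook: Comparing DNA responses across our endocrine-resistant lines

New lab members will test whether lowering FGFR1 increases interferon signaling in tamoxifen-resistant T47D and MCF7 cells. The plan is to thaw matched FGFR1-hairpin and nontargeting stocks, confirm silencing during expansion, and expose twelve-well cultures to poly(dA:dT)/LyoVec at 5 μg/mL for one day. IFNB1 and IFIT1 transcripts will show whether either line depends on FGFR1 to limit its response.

A quick reading could label a line independent of FGFR1 when its knockdown has simply faded by harvest. This exposure restores silenced FGFR1 mRNA partly in our resistant T47D cells and completely in our resistant MCF7 cells.

1. **Plate four groups per line.** Include both hairpins, with mock treatment and with DNA. FGFR1 mRNA stays level in stimulated nontargeting cells, so those alone would falsely reassure you.
2. **Assay FGFR1 in every harvest sample.** Use the RNA prepared for IFNB1 and IFIT1, since the expansion test describes only resting cells.
3. **Express knockdown as a percentage of its treatment-matched control.** A rise from mock to stimulated reveals rebound.
4. **Follow a rise with blots across the day, adding a LyoVec-only group.** Recovered mRNA does not prove recovered protein, and the extra group tests the reagent's contribution.
5. **If protein returns, try a knockout or acute inhibitor first.** Neither relies on continued silencing.
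6. **Enter a null response with rebound as inconclusive.** It cannot exclude a role for FGFR1, so keep that line under investigation.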